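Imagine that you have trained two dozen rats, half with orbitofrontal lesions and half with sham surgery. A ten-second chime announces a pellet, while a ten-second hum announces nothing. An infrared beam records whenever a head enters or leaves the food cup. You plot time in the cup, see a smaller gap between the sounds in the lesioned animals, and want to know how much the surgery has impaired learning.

Rats given exactly the same training show what they know in different ways. This one camps in the cup, that one keeps popping in, and a third simply gets there faster. The most revealing measure can change across sessions, between cohorts and possibly after lesions. Your plot could therefore reflect a change of habit.

So take three values from every trial: entries, percentage time, and ten seconds minus entry latency. Give inactive trials zeros. Now, and this is the crucial part, work on one rat at a time. Pool its trials across sounds and days, z-score each measure, and run principal component analysis without cue labels. Multiply the z-scores by the first component's loadings and add them, with higher meaning more approach.

Average by rat, sound and session, then test lesion × cue and lesion × cue × session. Present the three raw measures too. If the group difference survives in the combined score, a deficit is more credible. If it disappears, suspect response style. Evidence with lesions is thin, so check that each rat's score follows its clearest raw curve.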